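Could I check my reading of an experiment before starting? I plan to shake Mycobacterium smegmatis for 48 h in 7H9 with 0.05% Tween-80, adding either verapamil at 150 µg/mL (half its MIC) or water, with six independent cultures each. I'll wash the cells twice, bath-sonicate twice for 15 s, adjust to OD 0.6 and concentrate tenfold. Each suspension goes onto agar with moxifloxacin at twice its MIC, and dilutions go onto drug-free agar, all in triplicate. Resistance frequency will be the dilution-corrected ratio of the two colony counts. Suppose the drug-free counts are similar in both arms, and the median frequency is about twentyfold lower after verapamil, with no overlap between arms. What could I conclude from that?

Let's start with what a colony represents. Mycobacteria clump, and a clump counts once on drug-free agar, yet grows on moxifloxacin if any member is resistant. If verapamil dispersed clumps, we would see a lower frequency with the same proportion of mutants. To explain twentyfold, though, control clumps would need to hold roughly twenty times as many cells, and we would expect far fewer control colonies at matched OD. Our drug-free counts are similar, after Tween and sonication, so clumping can account for little of this.

Could leftover verapamil be helping moxifloxacin on the plate? Two washes should remove roughly a hundredfold or more, and diffusion into the agar dilutes the remainder, so that is unlikely too. Could slower growth simply leave less time for mutants to accumulate? Frequency rises only about linearly with generations, so losing a few doublings falls well short of twentyfold.

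We can therefore conclude that growth in sub-MIC verapamil lowers, by about twentyfold, the frequency of cells able to form colonies at twice the moxifloxacin MIC. That is the resistance frequency as we defined it. Calling it a lower mutation rate, or attributing it to efflux inhibition, would take further work, starting with retesting the colonies' MICs after drug-free passage.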